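What gets lost when only the convincing candidates are kept? Biophysicists measuring molecular rotors often choose those whose attached beads draw crisp circles. Many real rotors draw blurs, however, and the crisp ones can be slower, possibly through extra drag, so the estimated top speed comes out low.

Plant geneticists seeking small regulatory reading frames may reject any that turn up joined to a larger coding sequence. That sacrifices real regulators, which can occur in both joined and separate forms. Each practice makes the survivors look more uniform than the truth.

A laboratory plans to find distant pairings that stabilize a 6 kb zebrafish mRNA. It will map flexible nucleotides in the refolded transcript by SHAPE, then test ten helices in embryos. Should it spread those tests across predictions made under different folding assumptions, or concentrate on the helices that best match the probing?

Concentrating makes a clean appearance the price of entry. Unreactive strands correspond to crisp circles, while a strand with a local partner resembles the regulator with two forms. The laboratory could confirm a few well-behaved helices and overlook the one that matters. Evidence is still sparse, but functional pairings can be absent from the dominant refolded structure that SHAPE describes, probably because they need proteins or seldom form.

Spreading is better, provided that one fold omits SHAPE entirely, since minor parameter changes and further sampling may recover nothing. Fold the whole RNA both ways without a distance limit. Sort helices into shared, SHAPE-only and thermodynamics-only groups, and rank within each, because averaging buries the unique ones. Give every group compensatory mutation tests, and don't demote a thermodynamics-only helix for reactive strands or a local alternative.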